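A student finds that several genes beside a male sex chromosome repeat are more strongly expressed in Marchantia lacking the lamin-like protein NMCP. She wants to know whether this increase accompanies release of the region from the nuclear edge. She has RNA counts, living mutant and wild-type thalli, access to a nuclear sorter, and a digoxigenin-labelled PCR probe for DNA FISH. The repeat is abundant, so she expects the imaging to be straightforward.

**1. How should she prepare the tissue, and why?**

She should start with 0.1% formaldehyde for both genotypes. Strong fixation seems a sensible way to protect lamina mutants, but even a concentration that suits wild type can abolish the mutant's FISH signal, however abundant the repeat. Crosslinks may hinder denaturation or probe entry, although this is untested.

Stock volume equals final volume × target concentration / stock concentration, so 40 mL needs 250 µL of 16% stock. Thirty minutes under vacuum is a conventional starting point.

**2. How can she tell whether the preparation is suitable?**

Support for 0.1% is qualitative and limited to one Marchantia repeat, so she should pilot 0.1%, 0.3% and 1% in both genotypes at constant time and temperature. After sorting and hybridization, she divides the number of intact nuclei with signal by all intact nuclei examined. She then chooses one concentration giving high, comparable detection and intact DAPI outlines in both.

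If the mutant is blank, she should probe chromosome spreads fixed in 3:1 ethanol and acetic acid. Signal there rules out loss of the repeat and suggests trying less formaldehyde. She should also confirm that lightly fixed wild type keeps its compact, peripheral locus. Because that cannot exclude damage confined to the mutant, she should compare nuclear size and shape before and after hybridization.

**3. When can she relate position to expression?**

She can do so once both genotypes have been fixed alike and show comparable detection. She should measure distance to the nuclear edge and signal volume, include diffuse signals, and report detection rates beside the RNA results. Scoring only bright spots could remove the most altered nuclei and wrongly suggest that expression rose while the region stayed in place.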